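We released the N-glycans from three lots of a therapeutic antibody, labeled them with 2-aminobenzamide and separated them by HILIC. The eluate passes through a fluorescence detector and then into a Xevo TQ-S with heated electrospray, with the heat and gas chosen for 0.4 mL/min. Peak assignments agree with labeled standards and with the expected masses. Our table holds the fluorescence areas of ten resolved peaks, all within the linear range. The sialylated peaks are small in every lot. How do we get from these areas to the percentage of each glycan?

A peak area reflects the molecules as they are when they reach the detector that records it. The right calculation therefore depends on what happens to them before that point.

Let n(i) be the amount of glycan i leaving the column and r(i) its response per mole. If it arrives intact, its area is A(i) = r(i) × n(i).

When areas come from a mass spectrometer, there is another term. A fraction f of a sialylated species can break in the source, leaving A(i) = r(i) × (1 − f) × n(i) and adding signal at the masses of smaller glycoforms. For glycopeptides on this type of instrument, f can depend on desolvation temperature, gas flow and capillary voltage even when cone voltage has no effect. Those three settings then need to be optimized together before the areas can be trusted.

These areas, however, come from the fluorescence cell, which the glycans pass before they are sprayed. Nothing that happens in the source can change them, so the term in f drops out.

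Each glycan also carries one label at its reducing end, and that label fluoresces about equally whichever glycan it is attached to. Every r(i) is thus close to a common value r, which cancels:

A(i)/ΣA = r × n(i)/(r × Σn) = n(i)/Σn.

Ordinary area normalization gives the mole fractions, and the work follows directly.

1. Check against a reagent blank that all ten peaks come from the sample.
2. Integrate every lot with the same baseline rules.
3. Add the ten areas for each injection.
4. Report 100 × A(i)/ΣA for each glycan, and add the sialylated percentages if a total is wanted.
5. Compare the differences between lots with the scatter among replicate preparations.

The source settings can stay as they are, and the small sialylated peaks can be reported as measured.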